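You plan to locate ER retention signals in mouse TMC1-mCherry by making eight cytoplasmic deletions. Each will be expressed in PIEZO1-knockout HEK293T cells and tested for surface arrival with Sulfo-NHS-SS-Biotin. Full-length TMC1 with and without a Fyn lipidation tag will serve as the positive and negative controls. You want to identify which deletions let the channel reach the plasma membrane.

Would a faint band show that a deletion is still retained? No. Even Fyn-tagged mouse TMC1, which reaches the surface of these cells, labels weakly, so a successful deletion might too.

What should you measure as well? Quantify confocal overlap with EGFP-CAAX, using the Manders fraction of marker signal, and compare each deletion with full-length TMC1 lacking Fyn.

What if only imaging distinguishes a deletion from that control? Keep it as a candidate, blot isolated plasma membranes, and pursue the deleted region if the signal exceeds the control's.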